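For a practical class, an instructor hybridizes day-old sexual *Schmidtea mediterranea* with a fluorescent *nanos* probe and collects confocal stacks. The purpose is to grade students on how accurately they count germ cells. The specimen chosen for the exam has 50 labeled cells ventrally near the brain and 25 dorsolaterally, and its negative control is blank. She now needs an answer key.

**What should the key say?** It should estimate 20 female germ cells (50 × 0.4) and 25 male. Roughly 60% of the ventral cells express *nanos* without *piwi-1* and are probably somatic, which a blank control cannot reveal.

**How can she obtain actual counts?** She should stain age-matched animals for *nanos* and *piwi-1* and count nuclei surrounded by both. This also checks the factor, which has limited support and applies only to day-old animals.

**Would *klf4l* serve instead?** No, it would miss nearly half of the female germ cells.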